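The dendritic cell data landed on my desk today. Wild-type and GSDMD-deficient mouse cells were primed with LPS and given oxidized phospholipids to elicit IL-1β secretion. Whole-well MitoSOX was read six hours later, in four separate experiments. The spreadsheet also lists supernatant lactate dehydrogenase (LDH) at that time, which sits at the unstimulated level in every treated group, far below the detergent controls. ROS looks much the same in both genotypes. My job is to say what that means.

Taking the MitoSOX comparison at face value is the right course. Each blank-corrected value gets expressed relative to its own genotype's unstimulated control, and I will estimate the genotype difference using the four experiments as replicates.

I did pause over the combination of an inflammasome stimulus and a GSDMD knockout. When wild-type cells burst, a few bright survivors can give the same total as a full well of dimmer knockouts. The remedy then is a parallel arm in 5 mM glycine, which holds cells together without closing their pores, with LDH used to verify protection.

Here the LDH column already settles the matter. Neither genotype had lysed appreciably by the time of the assay, so the condition that glycine is meant to create already exists. Repeating the work with it would add little.

After the usual look at cell numbers and dye localization, I can write up the result. Provided the interval is reasonably narrow, it argues against a large GSDMD contribution to mitochondrial ROS with this stimulus at six hours.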